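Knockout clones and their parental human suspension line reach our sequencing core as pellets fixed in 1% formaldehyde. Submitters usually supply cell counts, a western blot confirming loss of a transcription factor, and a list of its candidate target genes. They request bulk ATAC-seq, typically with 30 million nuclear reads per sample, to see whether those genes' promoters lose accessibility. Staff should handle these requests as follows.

1. Confirm fixation and purpose, because together they determine the tagmentation temperature. Fixed promoter samples call for 55 °C, as our default of 37 °C forfeits about a third of their attainable start-site enrichment. Unfixed samples respond the opposite way and stay at 37 °C.
2. Explain the trade to the submitter. Heat adds mitochondrial reads and trims enhancer coverage slightly, while any advantage at CTCF sites is uncertain.
3. Run spare parental nuclei at both temperatures, since the gain may not hold in every line. Compare the height of the aggregate start-site peak relative to coverage 2 kb away, alongside mitochondrial content and nuclear reads in shared peaks. Reads in peaks alone would miss the improvement.
4. If the gain holds, tagment every clone and control at 55 °C for 30 minutes, unshaken. Mixing temperatures could mimic a knockout effect on motifs.
5. Release the crosslinked DNA with SDS and proteinase K for 15 hours at 65 °C before cleanup.
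6. Divide the requested reads by the nuclear fraction to set depth. If half are mitochondrial, order at least 60 million.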